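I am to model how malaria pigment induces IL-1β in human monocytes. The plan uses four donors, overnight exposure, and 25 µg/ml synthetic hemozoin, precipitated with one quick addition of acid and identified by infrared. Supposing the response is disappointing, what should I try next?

Before raising the dose, I should remember that I'm weighing out an imitation of a biological particle. Equal weights can present very different surfaces, depending on how the particles formed and what coats them.

Quick precipitation favours clumped nanocrystals. In a mouse macrophage line these boost IFNγ-induced nitric oxide about threefold, against twofold for parasite-sized crystals, probably through extra surface. Yet natural pigment carries lipids and, on limited evidence, can stimulate monocytes when synthetic material doesn't. I can't call the direction in my cells, and a weak response might make me dismiss a real effect.

So I'll control size first, adding acid dropwise over 20 minutes with stirring, to about pH 4, then holding unstirred at 70°C for 18 hours. I'll require 0.8–1.0 µm crystals by scanning electron microscopy, along with sharp diffraction peaks. Then I'll run that batch beside natural pigment, at equal heme doses, in each donor's cells.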